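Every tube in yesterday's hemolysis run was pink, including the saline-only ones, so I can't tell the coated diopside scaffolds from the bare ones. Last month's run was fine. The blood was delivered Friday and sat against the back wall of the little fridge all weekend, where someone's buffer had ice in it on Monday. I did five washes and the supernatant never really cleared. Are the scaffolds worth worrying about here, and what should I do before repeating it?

This run gives you no reason to worry about the scaffolds. The blood almost certainly partly froze against the back wall, and damaged cells keep leaking however often you wash them. Discard the blood and the results.

Get fresh blood and keep it at 2 to 6 °C on a middle shelf, away from the wall, checking the spot overnight with a min/max thermometer. Wash gently at about 500 to 800 g for five minutes. The supernatant should be nearly colourless by the third wash.

Before committing new scaffolds, incubate a saline-only tube for the full assay time. If that is still pink, replace the saline with a fresh bottle of 0.9%, and if it persists, ask the supplier how the blood was shipped.

In the repeat, read at both 1 and 24 hours, each with its own controls. Diopside slowly releases ions, so a coating's effect may only show later.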